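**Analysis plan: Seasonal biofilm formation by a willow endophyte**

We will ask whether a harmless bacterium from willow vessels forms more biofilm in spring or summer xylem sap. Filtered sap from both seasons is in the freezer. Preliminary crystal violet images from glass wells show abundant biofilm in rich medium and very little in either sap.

Bare glass lacks the vessel's cellulose and may conceal biofilm capacity in both saps, so we will test the surface first. Glass will receive carboxymethyl cellulose–dopamine (20 mg/mL in water, plus 20 µL of 1 M NaOH per mL) overnight at 37°C, followed by three rinses. We will compare seasons on coated and bare glass, using stained area fraction minus matched cell-free blanks. Growth measurements will separate starvation from poor attachment. Coating can increase coverage severalfold, but is unproven for this organism, so we will report both surfaces.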